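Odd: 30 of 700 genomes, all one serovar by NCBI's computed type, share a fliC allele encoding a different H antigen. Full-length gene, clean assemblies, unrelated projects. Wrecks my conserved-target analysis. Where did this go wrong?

Probably at selection: NCBI's computed type is a stored SeqSero2 prediction, and it can admit a related serovar with a different flagellin. Thirty clean, independent assemblies make an assembly error unlikely.

First run SeqSero2 yourself on all 700, since fresh calls can differ from stored ones. Confirm that the gene lies next to fliD, because a best-hit search can return fljB instead. Then build fliC and core genome trees with serotyped references of both serovars. Run SISTR too, but don't let its cgMLST label decide: it names the nearest reference, whose antigens may differ.

If your calls and both trees support another serovar, the 30 are mislabelled, and you can exclude them with that reason stated. If they are interspersed among your serovar's genomes, fliC was probably replaced by recombination. Your target then covers about 96% of that lineage, so report the exception or add a second target.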